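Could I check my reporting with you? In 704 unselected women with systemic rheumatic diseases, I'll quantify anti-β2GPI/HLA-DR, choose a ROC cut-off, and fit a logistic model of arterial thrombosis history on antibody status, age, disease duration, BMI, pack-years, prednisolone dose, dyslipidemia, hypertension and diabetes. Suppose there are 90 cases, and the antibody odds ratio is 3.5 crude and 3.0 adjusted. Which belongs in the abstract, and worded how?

My first question is whether the adjusted figure is stable enough to quote. Age, BMI, hypertension, diabetes and prednisolone dose tend to travel together, so I wonder whether the model can separate them. But correlation among those covariates mainly blurs their own coefficients. To destabilise the antibody coefficient, they would have to predict antibody status very well: explaining about 75% of its variance would double its standard error. That seems implausible for an autoantibody, and the modest move from 3.5 to 3.0 gives no hint of trouble. Ninety cases for nine predictors is also reasonable.

Next I think about the cut-off. Choosing it by ROC against the same thrombosis histories favours a threshold where chance helped the separation, so both odds ratios are probably somewhat optimistic, and the usual confidence interval ignores that search. This could account for a marginal association, but with 90 cases I wouldn't expect it to produce a threefold one unless very few women lay above the threshold. I would disclose it and show the continuous antibody analysis in the main text.

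Finally, the antibody is measured after the events, so I can speak of association with a history of thrombosis, but not of prediction or causation. I would also keep the word "odds", since with 13% of women affected, the odds ratio will exceed the prevalence ratio.

I would put the adjusted 3.0 in the abstract with its confidence interval, adding the crude value if space allows: "Among 704 women with systemic rheumatic diseases, 90 had a history of arterial thrombosis. Anti-β2GPI/HLA-DR above a cut-off derived by ROC analysis in this cohort (X U/mL) was associated with that history after adjustment for age, disease duration, BMI, smoking, prednisolone dose, dyslipidemia, hypertension and diabetes (adjusted odds ratio 3.0, 95% CI Y–Z; crude odds ratio 3.5)."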